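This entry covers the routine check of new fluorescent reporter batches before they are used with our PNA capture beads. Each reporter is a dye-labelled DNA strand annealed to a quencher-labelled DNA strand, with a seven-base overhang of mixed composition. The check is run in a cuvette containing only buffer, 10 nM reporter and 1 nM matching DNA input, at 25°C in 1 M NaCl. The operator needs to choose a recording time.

The usual estimate is k ≈ 10⁶ M⁻¹s⁻¹, which runs at least roughly tenfold too high when DNA is being displaced from PNA. This cuvette contains no PNA, so use it unchanged.

1. Keep the seven-base overhang, because all-DNA rates level off near six.
2. Calculate the time to 90% signal as 2.3/(kR), since the reporter concentration R is in excess. At 10 nM, this is about four minutes.
3. Read every five seconds for 20 minutes, because sequences vary severalfold.
4. Compare the trace with an input-free blank to exclude drift.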